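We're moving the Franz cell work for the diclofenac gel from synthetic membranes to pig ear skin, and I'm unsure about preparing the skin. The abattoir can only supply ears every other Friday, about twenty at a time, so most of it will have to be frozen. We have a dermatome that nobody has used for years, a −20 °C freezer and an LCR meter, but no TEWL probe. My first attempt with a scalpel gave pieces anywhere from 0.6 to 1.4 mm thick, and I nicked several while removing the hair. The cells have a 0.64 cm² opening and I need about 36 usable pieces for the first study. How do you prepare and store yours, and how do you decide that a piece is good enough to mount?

I'd dermatome to about 500 µm and screen by electrical resistance.

1. Request unscalded ears, transport them chilled and process them that day.
2. Rinse in cold water and use electric clippers, which avoids nicks.
3. Fit a new dermatome blade, practise on spares, and cut the outer skin held taut. Alternatively, use full-thickness skin matched for thickness.
4. Prepare about 50 pieces, 20 to 25 mm across, recording thickness and ear.
5. Freeze flat in foil and sealed bags at −20 °C. Use within three months, thawing only once.
6. Reject visible damage, mount, and equilibrate with PBS on both sides for 30 minutes at 32 °C.
7. Measure resistance at a fixed 100 Hz or 1 kHz, subtracting the skinless blank. Cutoffs depend on the setup, so set yours by comparing intact and deliberately punctured pieces.

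Spread each ear across treatments.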